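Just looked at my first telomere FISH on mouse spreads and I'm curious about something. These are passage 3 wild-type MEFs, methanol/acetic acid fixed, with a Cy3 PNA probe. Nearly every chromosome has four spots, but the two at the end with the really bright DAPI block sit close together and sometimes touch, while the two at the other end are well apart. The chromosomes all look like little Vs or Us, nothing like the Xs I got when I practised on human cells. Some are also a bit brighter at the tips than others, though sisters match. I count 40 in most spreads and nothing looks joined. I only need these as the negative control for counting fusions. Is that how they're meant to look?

Yes, that is just how normal mouse spreads look. Mice have 40 chromosomes with the centromeres essentially at one end, so the sisters form a V or U. The bright DAPI block is AT-rich pericentromeric satellite DNA, where the sisters are held together, which is why those two spots sit close or touch. Brightness varies with telomere length, and matching sisters are a good sign that the hybridisation worked.

They are fine as your negative control. When you start counting:

- Treat touching sister spots beside the DAPI block as normal.
- Look for two chromosomes joined at their centromeric ends, which resemble a human X shape and lower the count by one.
- Look for long-arm fusions, which give a long chromosome with a DAPI block at each end, and note whether the junction has telomere signal.

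Score about 30 to 50 complete spreads per condition, blind, and report fusions per chromosome so that the occasional tetraploid MEF does not skew the result.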